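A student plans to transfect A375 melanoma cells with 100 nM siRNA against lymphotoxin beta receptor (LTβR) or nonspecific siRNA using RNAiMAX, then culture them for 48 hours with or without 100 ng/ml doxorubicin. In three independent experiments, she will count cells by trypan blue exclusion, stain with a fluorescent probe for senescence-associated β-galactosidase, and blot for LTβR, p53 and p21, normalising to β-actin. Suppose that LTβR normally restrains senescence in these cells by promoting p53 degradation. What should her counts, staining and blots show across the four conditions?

A375 cells have wild-type p53, so slowing its degradation should raise p21 and promote arrest. Doxorubicin at 100 ng/ml, roughly 0.2 μM, stabilises p53 through DNA damage and generally favours arrest over extensive killing. Under the stated hypothesis, knockdown and drug should push in the same direction.

Transfection itself could produce a passing stress that resembles senescence, since 100 nM siRNA is a generous dose and cationic lipid can disturb lysosomes. The nonspecific control carries the same lipid and RNA load, however, so this should mainly shift the baseline. A false difference would require a sequence-specific effect, which is possible with any single siRNA but is no reason to expect a different pattern here. The 48-hour endpoint does mean that the markers show developing senescence, with permanence requiring a later regrowth test.

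Doxorubicin is also fluorescent and could contribute to the probe signal. At this dose its emission should be small beside an enzyme-amplified stain, particularly in a green channel, and drug-treated cells without probe would show how much to subtract. It cannot explain a knockdown effect in the drug-free pair.

Nonspecific siRNA without drug should therefore give the most viable cells, little staining, and low p53 and p21. LTβR siRNA alone should give fewer cells, more staining, and higher p53 and p21. Doxorubicin with nonspecific siRNA should also lower counts and raise all three markers, probably more strongly, although the hypothesis does not fix the order of the two single treatments. The combination should give the fewest cells, the strongest staining, and the most p53 and p21 relative to β-actin, without necessarily being additive. The LTβR band should be markedly reduced in both knockdown conditions. Most cells should still exclude trypan blue, because the lower counts mainly reflect reduced division, with perhaps some extra death in the combination.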